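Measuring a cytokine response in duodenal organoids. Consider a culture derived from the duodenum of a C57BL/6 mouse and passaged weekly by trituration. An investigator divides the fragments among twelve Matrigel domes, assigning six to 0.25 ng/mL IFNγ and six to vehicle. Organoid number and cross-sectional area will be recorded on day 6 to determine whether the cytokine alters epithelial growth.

Plate all twelve domes in cytokine-free medium and allow an equal recovery of at least 90 minutes, conveniently 24 hours, before dosing. This concentration reduces establishment in freshly injured fragments but spares recovered ones. Immediate treatment therefore mimics growth inhibition, which vehicle controls cannot correct because injury and cytokine interact. Remove IFNγ after about four days, since five can deplete stem cells. These timings rest on limited evidence, so check recovery in each line by comparing viable organoids per seeded fragment after immediate and delayed dosing, each against vehicle.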